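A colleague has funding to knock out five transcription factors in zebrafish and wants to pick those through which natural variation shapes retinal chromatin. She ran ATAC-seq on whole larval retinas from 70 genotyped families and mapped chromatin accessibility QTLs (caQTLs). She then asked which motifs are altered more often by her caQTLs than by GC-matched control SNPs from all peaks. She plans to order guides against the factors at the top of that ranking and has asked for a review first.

The order should wait until the test has been repeated within each retinal cell type's open regions. A factor confined to bipolar cells acts at a small share of peaks. Across all peaks, its signal is diluted by unrelated caQTLs and by motif matches that do nothing. Her ranking therefore favors factors active everywhere, and GC matching does not change that.

1. Obtain single-cell ATAC data from retinas of the same age. Unrelated fish will do, since these data only define regions.
2. Group co-accessible regions by topic modeling, which copes with cells that are still differentiating. Threshold each topic's region probabilities and confirm that the regions are open in the expected cells. Drop batch topics and keep broadly open regions as separate sets.
3. In each set, compare the bulk caQTLs with tested, non-associated SNPs **from that same set**. This matters most. With controls from all peaks, a cell type's normal motif content would pass for a genetic effect.
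4. For each motif, calculate delta = score(more accessible allele) − score(less accessible allele). Start by calling an absolute delta above 2 altered, and try nearby cutoffs because scoring scales differ.
5. Run Fisher's exact test on caQTL versus control and altered versus unaltered. Correct over all motif and set combinations, and group redundant motifs. Filter lightly, as a real hit may rest on a few dozen caQTLs.
6. Sum each motif's deltas over the set's caQTLs. A positive total points to opening and a negative total to closing.
7. Retain the pooled results for broadly acting factors.

She should not simply merge the rankings by p-value, because cell-type-specific hits tend to be far less significant. Related factors share motifs, so before choosing a gene she should confirm that the regions of all caQTLs altering its motif are preferentially open in cells expressing it. The knockouts will then test causality, which motif changes cannot establish.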